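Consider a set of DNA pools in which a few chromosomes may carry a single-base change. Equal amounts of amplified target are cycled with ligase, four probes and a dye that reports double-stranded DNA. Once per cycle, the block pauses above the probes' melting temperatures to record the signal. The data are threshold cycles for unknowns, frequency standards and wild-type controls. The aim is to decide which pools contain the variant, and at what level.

A quick analysis would call pools that resemble the controls negative, missing alleles that a shorter recording pause could reveal.

To see why, express false ligation as an equivalent allele frequency, B. True and false products amplify alike, so approximately

Ct = a + b × log10(f + B).

Standards with f far above B fall on a straight line regardless. Pools with f below B look almost wild-type. Sensitivity thus depends on a quantity the slope hardly reflects.

B should grow whenever active ligase meets paired probes. That apparently includes the pause, since melting temperature marks a midpoint and brief pairing persists above it. If ten additional seconds advance background by two cycles at 80% efficiency, B rises by 1.8², or about threefold.

It follows that you should record as briefly as the cycler reliably permits. Also discourage pairing by giving each strand one probe melting at 65–67°C beside one at 69–70°C.

This model has had little testing, so measure about 25 wild-type Cts per setting, with mean m and standard deviation s. Fit a and b from standards, then minimise 10^((m − k × s − a)/b), taking k = 3 for detection and k = 10 for quantification.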